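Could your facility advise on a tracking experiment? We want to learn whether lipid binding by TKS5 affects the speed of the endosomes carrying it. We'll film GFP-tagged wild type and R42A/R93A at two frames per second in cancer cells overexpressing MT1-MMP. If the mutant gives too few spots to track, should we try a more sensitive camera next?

Your comparison assumes that a pair of substitutions removes just one activity. Activities housed in one domain often fail together, making the targeted one seem more important than it is. In HIV antibody mapping, a mutation meant to mask one site also blocks antibodies to its neighbour, and they get assigned to the wrong place.

Your mutant additionally loses MT1-MMP association and leaves endosomes. No camera would recover those spots, and blaming their absence on lipids would be a mistake.

Try R42A alone. It lacks detectable phosphoinositide binding but keeps the association and most recruitment, so it should be trackable. R93A is what removes association and recruitment, despite largely preserving lipid binding. Check both single mutants by lipid strip and MT1-MMP co-immunoprecipitation, then compare speeds between R42A and wild type at similar expression.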